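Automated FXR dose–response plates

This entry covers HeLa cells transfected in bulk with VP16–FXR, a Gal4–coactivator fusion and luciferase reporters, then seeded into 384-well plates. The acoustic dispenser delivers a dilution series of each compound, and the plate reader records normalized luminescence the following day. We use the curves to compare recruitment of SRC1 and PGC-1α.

1. Put unfused RXRα plasmid in the bulk mix, initially matching the VP16–FXR mass. Gal4 tethering alone can leave real agonists looking inactive, including potent ones.
2. Prepare small batches with zero, lower and higher RXR, balanced with empty vector, because evidence for the best dose is thin.
3. Challenge each coactivator with vehicle, a strong agonist and a weak agonist. A responding SRC1 positive control can conceal missed weak ligands.
4. Scale up the lowest dose giving reproducible induction over its own vehicle, and keep it fixed so that curves remain comparable.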